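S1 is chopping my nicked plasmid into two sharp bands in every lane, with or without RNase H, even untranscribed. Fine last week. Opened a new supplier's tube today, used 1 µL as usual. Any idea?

You're probably adding much more S1 activity than last week. Stock concentrations differ between suppliers, and excess S1 readily cuts opposite a nick. On a linearized plasmid, that gives two sharp fragments regardless of transcription or RNase H.

1. Compare the units per µL and unit definitions on both datasheets. If you switched buffers too, check the salt, since low salt encourages duplex cutting.
2. Check that the band sizes match the distances from the nick to each end.
3. Run untranscribed DNA without S1. If the bands are already there, the template is broken and needs remaking.
4. Otherwise, test 1 µL of the new enzyme neat and at 1:10, 1:100 and 1:1,000, freshly diluted in reaction buffer, on untranscribed and transcribed nicked DNA. Include unnicked DNA, which should lack the two bands, and the old enzyme if any remains.
5. Choose the dose that cuts the transcribed sample while leaving the untranscribed one mostly intact, and record it in units per µg of DNA. Keep the timing fixed and stop with EDTA.

If no dose separates them, try room temperature, a shorter digestion and 200 to 300 mM NaCl. Going back to the old supplier is the quickest fallback if you're midway through a series.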